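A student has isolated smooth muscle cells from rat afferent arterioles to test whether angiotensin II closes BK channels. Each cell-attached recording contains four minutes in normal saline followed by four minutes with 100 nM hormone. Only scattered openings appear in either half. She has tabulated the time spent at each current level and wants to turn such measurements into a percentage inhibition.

The hormone mobilizes calcium, and the channel being counted is activated by calcium. Her two periods therefore differ in two ways.

Activity is NPo = Σ(j × t_j)/T, with t_j the time at j open channels and T the duration. At steady voltage, approximate it as A(c) × (1 − f), where A increases with calcium c and f is fractional inhibition. Her after-to-before ratio is then (1 − f) × A(c_after)/A(c_before). A rise in A can cancel even a large f.

Isolating f imposes three requirements. Calcium must match between periods, A must be large enough to measure, and the signaling behind f must survive. Removing calcium meets the first, fails the second, and may fail the third, because cytosolic phospholipase A2 requires calcium. High calcium can meet all three.

She should therefore establish a plateau with 1 µM ionomycin in 1.8 mM bath calcium, then add hormone on top. Percentage inhibition becomes 100 × [1 − NPo(hormone plus ionomycin)/NPo(ionomycin)].

Imaging, unitary amplitudes and vehicle controls test the assumptions of constant calcium, constant voltage and no rundown. The percentage may differ at physiological calcium.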